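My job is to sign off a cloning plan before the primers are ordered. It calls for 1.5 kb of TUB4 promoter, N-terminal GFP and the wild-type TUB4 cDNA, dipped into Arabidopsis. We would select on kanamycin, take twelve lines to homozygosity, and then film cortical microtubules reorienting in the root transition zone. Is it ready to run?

Everything here is arranged to get the fusion expressed in the right place, and its assembly is taken on trust. Yet a tagged subunit can be plentiful in a tissue and still stay out of the structure it is meant to reveal. If our transition-zone cells treat GFP-TUB4 that way, I will spend months breeding fluorescent plants with no arrays to film. I might even blame the insertion sites and start again.

For this construct, that failure is known. The wild-type fusion decorates shoot microtubules but remains cytosolic in roots, line after line, so having twelve is little protection.

I will send the plan back with one change: replace Thr166 with alanine, counting from the tubulin's methionine and ignoring GFP. That gives strong root labelling, probably through escape from phosphorylation. Aspartate won't do, since T166D behaves like wild type. The promoter and tag can stay. Before breeding the T166A lines on, I'll look for distinct filaments in the transition zone itself. Their growth is described as normal, but only qualitatively, so I'll also measure root elongation, skewing and twisting against untransformed plants.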